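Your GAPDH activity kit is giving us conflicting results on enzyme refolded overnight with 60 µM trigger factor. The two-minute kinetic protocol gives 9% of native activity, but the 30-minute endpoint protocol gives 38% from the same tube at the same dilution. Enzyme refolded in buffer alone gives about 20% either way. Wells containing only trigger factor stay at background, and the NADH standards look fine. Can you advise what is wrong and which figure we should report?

The kit is probably working, and your GAPDH is assembling into active tetramers during the longer assay. Trigger factor can hold the subunits nearly folded but inactive. After dilution, rebinding competes with assembly, causing a lag that can last ten minutes or more. That explains the low two-minute rate, and why the buffer-only sample agrees in both protocols.

To confirm, read the well continuously for 30 to 60 minutes and look for a slope that increases, continuing until it stops rising. Divide the steepest sustained slope by that of an equal amount of native enzyme, subtracting blanks from both. As a cross-check, dilute a sample into assay buffer without substrate, wait 0, 15, 30, 60 and 120 minutes, then run the two-minute protocol. Rates should rise to a plateau, though a rise taking an hour or more may include new folding. Treat native enzyme, with and without trigger factor, identically.

If the rates do not rise, check whether the native reference flattens over 30 minutes, which would inflate the endpoint percentage. Use less enzyme if the reaction is nearing completion, or add 0.1 mg/mL BSA if the diluted enzyme is losing activity.

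If the lag is confirmed, report the steepest-slope percentage as the yield (a lower bound if substrate runs short), stating the dilution and lag. The 9% represents only the activity immediately after dilution. Avoid reporting 38% as a yield, since it would average a changing rate, and final recovery may well be higher.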